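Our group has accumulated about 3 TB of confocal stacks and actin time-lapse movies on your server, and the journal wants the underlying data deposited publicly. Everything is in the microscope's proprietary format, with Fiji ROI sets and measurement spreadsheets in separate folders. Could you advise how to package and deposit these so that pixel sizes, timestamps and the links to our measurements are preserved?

I'd deposit in the BioImage Archive at EMBL-EBI, which is free, accepts terabyte-scale studies and provides a citable accession. Submit the original files plus OME-TIFF copies, with a manifest linking them to your measurements.

1. Contact the archive now about the size, since converted copies could double it. Ask whether the journal needs everything or just the data behind the reported results.
2. Work on a copy, organized by experiment, condition and replicate. Give each image a unique ID, including each series within multi-position files.
3. Convert with Bio-Formats bfconvert, using lossless compression and BigTIFF for files over 4 GB. Preserve bit depth and dimensions so the ROIs still fit. OME-Zarr, made with bioformats2raw, is better for very large images that people will browse remotely.
4. Before batch conversion, check one file per acquisition type against the microscope software for pixel size, z-step, channels and timestamps. Export actual per-frame times to CSV too, since the nominal interval can hide delays.
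5. Name each ROI ZIP with its image ID. If ROIs were drawn on crops, projections or registered movies, include those images and the steps that produced them.
6. Export measurements as CSV with image ID, ROI name and units. Give the manifest one row per image, listing original filename, series, converted file, calibration, ROI set, measurement file, condition, replicate and figure panel. Use it to build the archive's required file list.
7. Add your macros, software versions, checksums and a README following the REMBI metadata guidelines. Choose a CC0 or CC BY license.
8. Upload by Aspera or FTP, set the release date and arrange reviewer access. At a sustained 100 Mbit/s, 3 TB takes about three days.

Before uploading, have a colleague reproduce one published measurement from the package alone, which quickly exposes broken links or lost calibration.

Your institutional repository is a reasonable fallback if it offers the capacity and a DOI. Zenodo suits the code, but its standard quota is too small for these images.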